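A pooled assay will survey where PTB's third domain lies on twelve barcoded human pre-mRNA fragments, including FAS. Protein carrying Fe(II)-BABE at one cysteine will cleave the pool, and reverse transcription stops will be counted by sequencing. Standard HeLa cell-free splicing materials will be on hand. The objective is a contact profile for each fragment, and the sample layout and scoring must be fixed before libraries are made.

Each replicate will comprise four libraries. Conjugate and mock-conjugated, cysteine-free protein will each be tested in buffer alone and in 9% nuclear extract supplemented with 1 mM ATP and 20 mM creatine phosphate. RNA and added PTB concentrations will be constant.

A buffer-only design could overlook the more informative condition. Dilute HeLa extract supports specific PTB cleavage of FAS, with a passing report of improved contrast. An advantage is not established for the other fragments or for pooled sequencing, so each fragment will be assessed separately.

Stop counts will be normalized to invariant positions and divided by the control from the same mixture. Conditions will be compared on how reproducibly these ratios rise above the surrounding background. Variant activity will be verified, and domain or site mutants will test specificity, particularly wherever the profiles disagree. Fragments lacking cuts will be reported as unresolved, since they may still bind PTB.

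Extract profiles will be adopted where validated cuts are consistently more prominent. Purified profiles will serve for the remaining fragments.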